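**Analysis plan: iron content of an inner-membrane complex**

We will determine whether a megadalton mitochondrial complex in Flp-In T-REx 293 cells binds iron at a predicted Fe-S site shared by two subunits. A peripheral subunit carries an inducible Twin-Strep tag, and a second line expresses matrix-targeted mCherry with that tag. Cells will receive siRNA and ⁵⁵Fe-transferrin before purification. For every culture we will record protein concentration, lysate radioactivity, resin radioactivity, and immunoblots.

The primary comparison will be non-targeting siRNA against depletion of the two predicted ligating subunits. We will not base the decision on ISCU2 depletion, because the resulting iron-starvation response loads mitochondria with iron and may increase resin counts despite cluster loss. Subtracting a matched control has not been shown to correct this.

1. We will calculate lysate ⁵⁵Fe per milligram of protein and interpret only conditions with similar values.
2. The outcome will be resin counts divided by milligrams of input protein.
3. We will infer specific iron binding if this outcome exceeds the mCherry value and moves toward it upon subunit depletion. Blots of bait and partners will reveal any accompanying disassembly.
4. We will assess function and assembly after complementation with RNAi-resistant wild-type or cysteine-substituted subunits. Mutant failure will count only if the mutant is expressed and the wild type rescues.

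We will not assign cluster type from these data. Support for this design is limited and laboratories report conflicting results, so a pilot will measure lysate iron and mCherry resin counts under both kinds of depletion.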